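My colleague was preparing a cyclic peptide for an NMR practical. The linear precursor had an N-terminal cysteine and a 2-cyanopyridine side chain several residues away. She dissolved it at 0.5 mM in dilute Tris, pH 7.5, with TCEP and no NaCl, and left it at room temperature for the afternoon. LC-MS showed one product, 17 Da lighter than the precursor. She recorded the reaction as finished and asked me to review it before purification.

Her reading is sound. Cyanopyridine condensation becomes troublesome when free cysteine must add to both nitriles of protein-bound 2,6-dicyanopyridine, which calls for 0.5 M aminothiol and 300 mM NaCl to finish promptly. Here the cysteine is the peptide's own N-terminal residue. It has no free carboxylate and is tethered to the single nitrile it attacks, so ordinary dilute conditions are appropriate. The 17 Da decrease matches the ammonia released on ring closure. Adding free cysteine would only compete with cyclisation. She should purify the product as planned.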